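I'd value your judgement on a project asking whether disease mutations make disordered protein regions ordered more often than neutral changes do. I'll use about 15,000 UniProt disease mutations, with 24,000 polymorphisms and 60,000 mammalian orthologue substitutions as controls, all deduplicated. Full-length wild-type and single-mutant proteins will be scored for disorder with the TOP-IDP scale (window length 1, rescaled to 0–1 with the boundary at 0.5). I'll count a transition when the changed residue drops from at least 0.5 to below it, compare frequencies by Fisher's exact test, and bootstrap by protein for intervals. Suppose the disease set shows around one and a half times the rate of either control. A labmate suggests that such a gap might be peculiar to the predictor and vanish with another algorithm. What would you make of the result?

I start by asking what this score can see. TOP-IDP assigns one fixed number to each amino acid, and with a window of one, no neighbours contribute. Supplying the full-length protein changes nothing. An arginine gets the same score in a buried helix as in a flexible tail, so a transition just means that an amino acid on one side of the cutoff was replaced by one on the other.

Would that alone produce a 1.5-fold gap? I think it easily could. Disease sets are rich in drastic replacements, including losses of arginine and glycine and gains of tryptophan, cysteine or other hydrophobic residues. Polymorphisms and especially orthologue differences are more conservative, so they should cross the boundary less often. Many of the counted disease mutations will sit in folded domains, where they probably destabilise structure. Fisher's test and the bootstrap can establish that the gap is precise, but cannot make it a measurement of disorder.

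That gives my answer to the labmate real weight on their side. I might dismiss predictor dependence if the score captured regional disorder, but here the result is entirely determined by the substitution counts and the cutoff. Matching the sets on wild-type and mutant amino acid would remove the gap exactly. Another algorithm might still show an enrichment, but this result cannot tell me whether it will.

I would report only that disease mutations more often replace disorder-promoting amino acids with order-promoting ones. To address the original question, I would rerun with context-aware predictors such as IUPred and VSL2, restrict the denominator to variants within wild-type disordered stretches, and require an appreciable score change across neighbouring residues. I would then compare the sets both overall and within substitution types, describing any surviving excess as predicted ordering.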